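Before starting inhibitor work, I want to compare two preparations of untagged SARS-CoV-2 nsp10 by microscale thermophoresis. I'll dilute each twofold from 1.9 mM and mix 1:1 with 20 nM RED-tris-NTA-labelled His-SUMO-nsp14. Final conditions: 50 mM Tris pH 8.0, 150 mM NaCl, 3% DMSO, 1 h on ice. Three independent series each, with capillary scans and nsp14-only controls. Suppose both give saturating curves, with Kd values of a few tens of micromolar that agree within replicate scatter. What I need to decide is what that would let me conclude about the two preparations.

Thermophoresis follows how the fluorescence of labelled nsp14 responds to a small temperature gradient as nsp10 binds. With the target at about 10 nM after mixing, far below the Kd, the midpoint reflects affinity and the binding-competent fraction of the nsp10 added. The top concentration of 950 µM is roughly 20 to 50 times the Kd, enough to define the plateau. Untagged nsp10 offers no His tag to compete for the dye.

Could the DMSO matter? At 3% it might shift the signal or the absolute Kd slightly, but it is the same in every capillary for both preparations. It therefore creates no titration trend and is very unlikely to hide a difference between them. It also suits the coming inhibitor assays.

Given clean scans and steady controls, I can conclude that the two preparations bind nsp14 equivalently, within the precision of the replicates. A half-inactive preparation would have shown roughly double the apparent Kd. Either can be used for the inhibitor work under these conditions.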